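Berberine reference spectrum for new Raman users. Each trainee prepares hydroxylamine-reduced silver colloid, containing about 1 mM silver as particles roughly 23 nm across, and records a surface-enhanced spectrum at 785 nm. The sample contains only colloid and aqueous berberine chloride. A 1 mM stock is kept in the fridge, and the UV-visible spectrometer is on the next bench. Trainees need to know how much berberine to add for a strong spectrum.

No salt is added, so berberine itself controls aggregation.

1. Dilute the stock to 20 µM and add 50 µL to 950 µL of colloid. Signal peaks sharply near this 1 µM dose, is severalfold weaker at 10-100 µM and vanishes at 0.1 µM. Monolayer estimates are too uncertain to locate the peak.
2. Measure immediately, because aggregates keep changing.
3. Check neighbouring doses in fresh colloid, since the optimum is approximate. Look for the strongest extinction band near 700 nm, because overdosed samples aggregate too.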